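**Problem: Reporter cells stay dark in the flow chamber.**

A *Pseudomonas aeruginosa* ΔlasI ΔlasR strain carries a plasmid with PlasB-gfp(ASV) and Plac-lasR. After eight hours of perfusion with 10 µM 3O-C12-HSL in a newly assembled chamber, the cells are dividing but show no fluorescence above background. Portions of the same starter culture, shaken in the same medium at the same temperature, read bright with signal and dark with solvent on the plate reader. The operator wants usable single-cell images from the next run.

A dark double mutant can mean that the cells lack a receptor, because Plac-lasR sometimes supplies no detectable LasR activity in this species. Results vary between labs, so an untested combination needs a signal-versus-solvent check, and a ΔlasI host with intact lasR if it fails. Here the shaken portions have already passed that check. The plasmid supplies working LasR, so keep the strain and troubleshoot the apparatus as usual.

1. Put some of the bright, shaken cells on an agarose pad and image them with the chamber settings. If they look dark, check the light source, shutter, GFP filters and exposure.
2. Load bright cells into a spare chamber and image them immediately. If they are visible only on the pad, check the focus and the background from the device and medium.
3. Check the dilution used for the reservoir. Prepare fresh feed from the stock that worked in the shaken culture, and confirm that its pH is near neutral, because alkaline conditions inactivate the signal.
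4. Run a tracer dye through the signal line to reveal swapped inlets, closed valves, leaks or bubbles.
5. Collect fresh feed before and after it passes through a cell-free chamber, and test serial dilutions of both on uninduced cells. Weaker induction by the outflow suggests that the tubing or device is taking up signal. Equilibrate the system with feed for longer, or change the material.
6. Confirm that the chamber holds its temperature and receives aerated medium, since GFP needs oxygen to mature.
7. Correct any fault and repeat the eight-hour run with uninduced exponential cells, a solvent channel and a shaken positive control.

Once the treated channel is clearly brighter than the solvent channel, proceed with the planned imaging.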